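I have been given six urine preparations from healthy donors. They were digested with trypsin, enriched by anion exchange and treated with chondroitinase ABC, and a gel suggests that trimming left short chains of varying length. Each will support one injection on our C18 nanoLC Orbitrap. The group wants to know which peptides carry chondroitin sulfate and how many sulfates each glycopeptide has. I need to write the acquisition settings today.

Protonated chondroitin sulfate glycopeptides shed sulfate extensively during collisional fragmentation (HCD), but appear to lose little in gentle nanospray. I can therefore run positive mode only, taking the peptide from HCD and the sulfate total from the intact precursor. Polarity switching looks safer, but it would spend time that my weak precursors need on negative scans that sequence peptides poorly.

I will spray near 1.8 kV in 0.2% formic acid, record MS1 at 120,000 resolution, and fragment at 30% and 40% energy. After identifying the peptide, I will subtract other modifications and adducts from the neutral monoisotopic mass to get M. The count is s = (M − peptide − 993.2809 − 379.1115k)/79.9568, where k counts disaccharides beyond the unsaturated hexasaccharide. An integer s must fit within 10 ppm.

Support for limited source loss comes from one setup, so I will check mine. Urinary bikunin should show roughly one sulfate per GalNAc near the linker. If it falls well short, I will soften the source and report existing counts as minimums.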